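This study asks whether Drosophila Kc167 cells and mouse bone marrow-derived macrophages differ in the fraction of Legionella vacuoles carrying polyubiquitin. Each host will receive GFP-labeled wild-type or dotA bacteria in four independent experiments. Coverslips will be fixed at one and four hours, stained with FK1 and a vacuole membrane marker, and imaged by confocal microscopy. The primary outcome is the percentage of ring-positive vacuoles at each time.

Detection will be verified before hosts are compared, because cytosolic FK1 staining can make coated vacuoles appear negative. Evidence for this is thin in Kc167 and inconsistent between laboratories in U937, so we will assess it directly.

Intact cells are the default, since marrow macrophages and U937 cells ordinarily give approximately 55–80% positive wild-type vacuoles. We will retain this preparation if wild type and dotA are clearly distinguishable in each host under identical, unsaturated imaging.

If bright cytosol obscures the wild-type control, intact recruitment will be recorded as not reliably assessable. Both hosts will then be gently disrupted in cold, isotonic, detergent-free buffer containing protease inhibitors and N-ethylmaleimide. Following low-speed removal of nuclei, supernatants will be spun onto coated coverslips, fixed, and stained. Acceptance requires similar macrophage rates in both preparations and negative dotA controls.

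Either way, at least 100 vacuoles per replicate will be selected by GFP and membrane marker and scored against a dotA-derived threshold. A difference that disappears on isolation will be attributed provisionally to masking. One that remains will prompt examination of timing, membrane damage, ubiquitination, and selective vacuole loss.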